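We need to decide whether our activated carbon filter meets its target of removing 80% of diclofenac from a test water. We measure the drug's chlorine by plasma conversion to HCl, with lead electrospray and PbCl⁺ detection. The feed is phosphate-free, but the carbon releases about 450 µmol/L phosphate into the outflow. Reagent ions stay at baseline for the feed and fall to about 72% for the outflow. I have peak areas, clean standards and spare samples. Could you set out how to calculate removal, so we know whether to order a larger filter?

Most people would first divide the outflow signal by 0.72. That could inflate the remaining chlorine by more than a quarter, making a true removal of 82% look like 77%. With lead, phosphorus depletes reagent ions about three times as much as it suppresses chlorine, probably because the resulting PbH₂PO₄⁺ still ionizes HCl. Only your outflow is affected, so the error won't cancel.

1. Confirm the choice of metal. Look for a multiply charged ion whose first aqueous chloride formation constant has log K above 1 and exceeds that for nitrate. Check nitrite too, and avoid strongly hydrolyzing metals. Lead is suitable, whereas unselective barium tolerates much less phosphorus.

2. If you consider alternatives, compare both sensitivity and reactivity, which is sensitivity divided by total reagent ion intensity, including hydrates.

3. Measure the actual suppression, since this matters most. Inject fixed chlorine with phosphate from zero to 500 µmol/L. Record S, the response relative to the clean standard, and f, the fraction of original reagent ions left. Scan widely for new lead-containing ions.

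4. Fit S ≈ f + α(1 − f), where α is the converted ions' apparent relative reactivity. An α near 0.7 would put your S near 0.9, but this is an unvalidated interpolation, so use your own fit.

5. Subtract blanks, because the lead electrolyte can contribute chloride. Also run drug-free water through the carbon to account for any chloride it releases. Convert the signals to concentrations and divide the outflow value by S.

6. Verify spike recovery in real outflow. These expectations come from model compounds and do not cover complex waters or phosphorus above about 500 µmol/L.

7. Calculate percent removal as 100 × (1 − corrected outflow concentration/feed concentration). Compare it with 80%, allowing for replicate scatter and uncertainty in S, before ordering anything.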